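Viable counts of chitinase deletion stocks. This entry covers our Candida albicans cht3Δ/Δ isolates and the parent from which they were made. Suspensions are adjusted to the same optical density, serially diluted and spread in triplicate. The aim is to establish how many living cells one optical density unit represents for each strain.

An overnight YPD broth is the natural starting point, but this mutant forms chains there at 30°C and 37°C, and each chain gives one colony. Treat all strains as follows.

1. Grow for 24 hours at 30°C on Winge agar (0.3% yeast extract, 0.2% glucose, 2% agar), where separation appears normal.
2. Restreak on the same medium for 14 hours at 30°C to obtain fresh growth.
3. Collect straight into PBS and wash, since further broth growth invites chains.
4. Confirm similar cells per particle by microscopy before plating, because supporting evidence is sparse.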